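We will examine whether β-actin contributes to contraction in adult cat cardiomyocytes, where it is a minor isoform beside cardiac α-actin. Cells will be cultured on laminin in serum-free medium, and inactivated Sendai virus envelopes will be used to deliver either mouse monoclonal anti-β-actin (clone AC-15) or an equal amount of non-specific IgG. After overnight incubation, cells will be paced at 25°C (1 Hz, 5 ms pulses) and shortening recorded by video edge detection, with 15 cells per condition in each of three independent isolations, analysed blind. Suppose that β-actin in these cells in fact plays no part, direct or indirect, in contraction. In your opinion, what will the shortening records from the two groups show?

If the antibody group contracted differently despite β-actin having no role, the cause would have to be something the IgG control does not share. The obvious candidate is binding to cardiac α-actin, which non-specific IgG could not reveal. However, AC-15 recognises the β-actin N-terminus, precisely where the isoforms differ most, and it discriminates well against muscle actins. The abundance of α-actin could favour some weak binding, but it also means that the small amount of antibody delivered would be greatly outnumbered by thin-filament subunits. Changing shortening would require appreciable, persistent occupancy of those filaments, which is unlikely.

Another unshared factor could be preservative, such as azide, in the antibody stock. To depress contraction, it would have to remain at a concentration that impairs respiration. Pelleting the loaded envelopes and diluting them into medium should leave far too little. Any effects of envelope fusion, protein loading or overnight culture apply to both groups.

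I would therefore expect the two sets of records to be essentially indistinguishable. Both groups should follow pacing at 1 Hz, with similar fractional shortening, time to peak, and shortening and relengthening velocities, apart from ordinary scatter between cells and isolations. Both may shorten somewhat less than freshly isolated cells, but there should be no consistent difference attributable to AC-15.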